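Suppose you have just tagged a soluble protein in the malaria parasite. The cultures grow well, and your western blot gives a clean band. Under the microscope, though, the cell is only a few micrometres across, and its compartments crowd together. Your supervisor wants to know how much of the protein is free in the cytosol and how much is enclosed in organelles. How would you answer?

A rushed extraction can hand you an organellar pool that is really leftover cytosol. We use KAE609 to make the parasite's outer boundary, its plasma membrane, vulnerable to saponin. But proteins leave unequally. At 100 nM, aldolase may be gone while another cytosolic enzyme needs 1 µM to clear. So neither an empty aldolase lane nor a multiple of the growth EC50 proves success.

Remember three tubes: vehicle, 100 nM and 1 µM, each for two hours. Fill them with synchronized trophozoites, 30–34 hours old, in normal-sodium medium. Then add saponin to 0.05%, from a lot proven to release aldolase only with drug. Wash twice, blot the pellets and express target over EXP2 relative to vehicle. If you still see aldolase, question your staging and detergent first.

Your answer comes from the 1 µM tube, where mitochondrial and apicoplast signals can still hold. Check that with luminal markers. What remains suggests organellar or membrane-associated protein. We know this dose from one enzyme's isoforms only, so look for a plateau across further doses if retention keeps falling.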